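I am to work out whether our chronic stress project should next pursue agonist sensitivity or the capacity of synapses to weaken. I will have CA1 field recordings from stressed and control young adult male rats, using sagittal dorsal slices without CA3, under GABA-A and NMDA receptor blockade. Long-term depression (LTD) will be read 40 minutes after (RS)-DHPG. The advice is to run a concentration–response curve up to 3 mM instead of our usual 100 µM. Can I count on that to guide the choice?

Yes, I can. In this preparation the full curve uncovers about twice the LTD seen at 100 µM, and it gives separate estimates of the maximum and the EC50. Those are the two quantities I have to choose between. Our usual concentration sits close to the dorsal EC50 of about 120 µM, where a change in either would move the response.

I therefore need seven conditions per group, each in its own slices: no drug, 10, 30, 100 and 300 µM, and 1 and 3 mM, applied for ten minutes. I will take all slices from matching levels and cut them identically.

The strong solutions need controls for damage and off-target effects, so I will watch for stable fibre volleys and confirm that blocking both mGlu1 and mGlu5 prevents LTD. A failure of either at 1 mM sends me down to 300 µM to retest.

After checking that the top pair of concentrations agree, I will fit curves with the slope free. If stress shifts the EC50, I will recommend pursuing sensitivity. If it shifts the maximum, I will recommend capacity, and if it shifts both, we will follow both.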